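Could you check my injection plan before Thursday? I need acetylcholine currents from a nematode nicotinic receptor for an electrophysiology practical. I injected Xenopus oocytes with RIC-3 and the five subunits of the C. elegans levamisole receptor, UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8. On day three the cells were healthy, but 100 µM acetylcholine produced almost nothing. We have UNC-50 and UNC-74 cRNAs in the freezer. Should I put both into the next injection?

Adding both at once is the natural move, and you should do it. Combining helpers is risky when you are trying unproven candidates on a silent homomeric receptor, because proteins that help separately can suppress current together. Your subunits form the heteromeric levamisole receptor, for which RIC-3, UNC-50 and UNC-74 are an established set. Your first injection simply lacked two of its members.

Check that the cRNAs are intact, inject all five subunits with all three helpers, and test acetylcholine and levamisole around day three alongside uninjected oocytes.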